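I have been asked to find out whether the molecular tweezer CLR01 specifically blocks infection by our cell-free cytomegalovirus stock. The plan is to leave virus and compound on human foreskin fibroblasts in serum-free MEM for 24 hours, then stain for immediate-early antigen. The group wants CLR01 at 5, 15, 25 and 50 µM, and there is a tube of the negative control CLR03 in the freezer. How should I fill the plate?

The natural first move is to put a CLR03 well beside every CLR01 well, at the same concentration. But under these conditions CLR03 lowers metabolic viability within a day once it passes about 17 µM, although the cells tolerate CLR01 at 50 µM. My top two control doses would not be inert, and if they pulled down the antigen signal, CLR01 would look weaker by comparison.

So I will pair the compounds at 5 and 15 µM only, alongside vehicle. That should be ample, since roughly 2 µM CLR01 can halve infection, and CLR03 is inactive there.

Normal staining would not prove that the cells were healthy, because infection can hold steady while viability drops. I need a sister plate with the same medium and dosing, read by MTT at 24 hours. Before trusting the pairs, I will confirm that CLR03 resembles vehicle in MTT, nuclear count and antigen signal.

My specificity claim will rest on those two pairs. CLR01 at 25 and 50 µM goes into the report as controlled by vehicle only.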